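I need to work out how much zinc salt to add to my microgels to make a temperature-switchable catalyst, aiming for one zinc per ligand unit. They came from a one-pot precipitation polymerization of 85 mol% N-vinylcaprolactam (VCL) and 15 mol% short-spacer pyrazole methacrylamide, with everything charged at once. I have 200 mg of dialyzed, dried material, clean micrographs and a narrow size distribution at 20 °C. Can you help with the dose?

Normally you would calculate ligand content from the feed, but here that could leave you short of zinc severalfold. A fast-reacting monomer with pyrazoles close to the backbone can shut VCL out. Your tidy particles may be nearly all ligand monomer, with no temperature switch.

Weigh a portion, m grams, for proton NMR in deuterated chloroform with benzyl benzoate as reference. From an unobstructed pyrazole resonance above 6 ppm, calculate ligand moles as n = n_ref × (I/H)/(I_ref/H_ref), where I/H is integral per proton. Your zinc dose is n/m moles per gram of microgel.

Before committing the material, estimate VCL moles as v = (m − nM)/139.2, using ligand monomer molar mass M and disregarding crosslinker. If n/(n + v) is near one, poly(VCL) peaks are missing, and sizes at 20 and 50 °C agree, remake the support.

A long-spacer pyrazole methacrylate is the best replacement. Holding your present monomer back until about three minutes after initiation helps only partly. Few ligands have been examined, so repeat the assay before dosing either product.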